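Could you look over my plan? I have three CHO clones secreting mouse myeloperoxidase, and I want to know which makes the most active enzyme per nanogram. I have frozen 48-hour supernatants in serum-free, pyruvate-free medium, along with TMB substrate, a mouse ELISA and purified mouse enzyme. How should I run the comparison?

Most people would divide supernatant activity by antigen, but that could rank your clones by peroxide damage. Hydrogen peroxide arising in culture irreversibly inactivates myeloperoxidase, unequally between clones, and the ELISA still counts it. Your frozen samples cannot be repaired.

Grow fresh cultures in darkened complete medium with catalase, replaced daily. Titrate from about 0.5 µM until activity per antigen plateaus in every clone. Add 50 nM catalase at harvest. Antibody-capture the enzyme and wash before adding TMB, since catalase consumes the assay's peroxide. Keep catalase-free controls to confirm rescue of the mouse enzyme.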